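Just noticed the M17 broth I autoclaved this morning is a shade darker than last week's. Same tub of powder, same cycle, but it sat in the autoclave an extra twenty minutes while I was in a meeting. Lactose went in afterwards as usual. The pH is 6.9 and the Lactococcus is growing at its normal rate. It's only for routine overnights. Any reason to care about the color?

No, go ahead and use it. The extra twenty minutes of heat caused a little more browning, which happens even without lactose because the peptones and extracts contain some carbohydrate of their own. A pH of 6.9 is right for M17, and normal growth is the test that matters for routine overnights.

If you read optical densities, blank with this same batch, since darker broth can absorb slightly more.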